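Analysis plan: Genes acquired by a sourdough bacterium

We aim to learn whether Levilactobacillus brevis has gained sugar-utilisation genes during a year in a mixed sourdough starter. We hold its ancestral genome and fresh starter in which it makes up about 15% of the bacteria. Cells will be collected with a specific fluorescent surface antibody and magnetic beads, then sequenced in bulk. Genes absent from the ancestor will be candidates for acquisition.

Preparation determines whether those candidates mean anything. Other species can adhere to correctly labelled cells and stay through column washes, making their genes look newly acquired.

We will therefore wash the antibody- and bead-bound cells, remove the supernatant completely to avoid inhibition by serum, and digest in about 500 µL of 0.25% trypsin-EDTA at 37 °C for 15 minutes. Only then will they enter the column for three washes and elution. This treatment can detach neighbours while leaving the target fluorescent and magnetic.

Because tolerance of trypsin is unknown for our antigen, one labelled sample will first be processed with and without it. Microscopy will check surface labelling, and cytometry of both fractions, gated on pure cultures, will check recovery. Reduced recovery will prompt a shorter digestion.

Purity will be assessed by plating and taxonomic assignment of reads, since cytometry scores mixed aggregates as target. Candidates whose coverage falls with digestion will be flagged as probable carryover. Acquisition will be reported only after confirmation in a purified L. brevis isolate.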